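An analyst would naturally suppose that clear plasma on a blood-separating strip is the same throughout. Yet more protein is recovered next to the red cells, and nobody knows why. Move the cut between samples, and the blood itself seems to differ.

Researchers studying ancient dental plaque can similarly pool two related bacteria as one. The species lacking certain virulence genes is better represented in old samples, so those genes look newly acquired. Both errors turn a change in what was collected into a change in its source.

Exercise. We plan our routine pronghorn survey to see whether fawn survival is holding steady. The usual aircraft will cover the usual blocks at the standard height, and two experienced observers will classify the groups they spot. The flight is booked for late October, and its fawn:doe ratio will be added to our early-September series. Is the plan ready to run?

Solution. The procedure is fixed, but nothing fixes which individuals enter the sample, and a result follows whichever kind becomes easier to collect. Moving the flight resembles moving the cut, while does with and without fawns resemble the pooled species. If mothers are better represented by October, falling survival could pass as stable. We cannot separate the two kinds as we could the bacteria, because their proportion is the very thing being measured.

The plan needs amending. Among caribou, later autumn surveys can return higher calf:cow ratios although calves have died, possibly because mothers are slow to rejoin groups. That is reason to check pronghorn before treating a delay as conservative. Rebook for early September if possible. Otherwise, regress past pronghorn ratios on day and year, allowing for herd and using records that span both months. Adjust to September at both confidence limits of the slope, add sampling error, and report stability only if a meaningful fall is excluded.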